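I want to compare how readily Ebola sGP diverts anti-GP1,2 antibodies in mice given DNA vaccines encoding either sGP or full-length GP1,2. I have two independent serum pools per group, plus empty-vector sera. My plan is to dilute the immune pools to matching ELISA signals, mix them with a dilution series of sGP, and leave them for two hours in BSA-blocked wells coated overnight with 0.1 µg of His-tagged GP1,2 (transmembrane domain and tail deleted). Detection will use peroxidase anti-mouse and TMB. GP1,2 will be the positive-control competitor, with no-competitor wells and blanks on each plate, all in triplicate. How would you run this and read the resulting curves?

Let's imagine we got the wrong answer with every control behaving, and work backwards. The step our controls see least well is coating. Truncated GP1,2 on plastic may partly unfold or expose surfaces hidden in the membrane-bound trimer, and the same protein in solution could still compete convincingly. To mislead us, though, coating would have to change which antibodies dominate binding, for example by destroying most shared epitopes. That seems unlikely. We retain the whole ectodomain, including the roughly 295 N-terminal residues shared with sGP, and both groups face the same surface. Good binding by the sGP pools would confirm that shared epitopes survive. The exact percentages may shift, but the contrast should hold.

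Could sGP stick to the wells and capture antibody, hiding competition? It would need to rival the coated antigen, which is improbable after BSA blocking. An uncoated, blocked well with serum and the highest sGP dose checks this cheaply.

So we run it as planned. We match pools within the linear part of their titrations, confirm that empty-vector sera sit near background at those dilutions, and mix serum with competitor before adding it to the plate. We take sGP from well below to well above the amount coated, comparing competitors by molar subunit concentration. After subtracting blanks, we plot each pool as a percentage of its own no-competitor signal.

We expect the sGP-vaccine curves to fall steeply towards background, because any of those antibodies that bind the plate were raised against sGP. The GP1,2-vaccine curves should stay much higher, since many of their antibodies recognise the mucin-like domain, GP2 or other structures absent from sGP. Soluble GP1,2 should suppress both. The plateau estimates the divertible share of binding, and the midpoint shows how readily it is diverted. Whether neutralization is also diverted needs a separate assay.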